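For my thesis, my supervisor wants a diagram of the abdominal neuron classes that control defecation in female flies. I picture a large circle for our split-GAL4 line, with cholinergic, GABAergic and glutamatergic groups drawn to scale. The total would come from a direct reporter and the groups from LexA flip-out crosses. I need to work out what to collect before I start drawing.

A quick drawing would put three circles inside the big one and label the gap "other neurons", asserting both a containment and a leftover class that I had never observed. The circles might not even fit. For one split-GAL4 line in the female abdominal ganglion, if not more, Cha alone would fill the parent circle, and the three intersections would need almost twice its area. Labelling beyond the counted parent is the likely reason, although those cells could still be real driver cells that the parent count misses.

So I first need four separate counts, for the parent, Cha, Gad1 and VGlut, each with its variability and number of flies. I'll add the last three and hold the result against the first. Doing Gad1 alone could falsely reassure me, since it can give a believable small circle while the full set overflows.

I would also like one shaded sector, which means measuring a fraction inside the parent. That takes about six ganglia for every genotype, stained for the reporter, a nuclear marker and GABA, using anti-GABA at 1:100. I'll acquire all stacks with the same settings and ask a labmate to hide the genotypes. I'll record reporter cells with and without GABA in two columns, because a Gad1 intersection includes some cells that fail to stain.

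Then I'll compare the summed intersections with the new parent count, column by column. If neither overflows, my legend may say that the counts are compatible with nesting. If either plainly does, it will state the excess and won't speak of subsets. The sector is calculated the same way regardless: the parent's reporter cells that contain GABA, divided by all the parent's reporter cells.

I'll draw one parent circle divided into GABA-positive and GABA-negative cells, with the three intersections as freestanding boxes showing their counts.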